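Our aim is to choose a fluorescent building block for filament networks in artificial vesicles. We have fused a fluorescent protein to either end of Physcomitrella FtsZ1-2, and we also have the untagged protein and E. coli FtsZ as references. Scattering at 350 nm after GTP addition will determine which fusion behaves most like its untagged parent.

All moss constructs will be ranked in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, prepared with KOH and no sodium salts. The E. coli reference will stay in its conventional buffer. Sharing that buffer would look fair, but the moss parent aggregates at neutral pH, so we would blame the fusions for a failure caused by the solution. Additional KCl is no remedy, as it also causes precipitation.

The alkaline recipe rests on limited experience with tag-free protein. We will therefore first exchange a small portion of each fusion, centrifuge it, and measure the protein and fluorescence remaining in the supernatant.

Soluble constructs will be run at 7.5 µM and 25 °C, with and without 5 mM GTP. We will compare lag and control-subtracted signal with those of the parent. The closest match will be accepted if electron microscopy shows straight bundles only after GTP addition. Vesicle trials will start with the same alkaline solution inside, because success here does not establish function at pH 7.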